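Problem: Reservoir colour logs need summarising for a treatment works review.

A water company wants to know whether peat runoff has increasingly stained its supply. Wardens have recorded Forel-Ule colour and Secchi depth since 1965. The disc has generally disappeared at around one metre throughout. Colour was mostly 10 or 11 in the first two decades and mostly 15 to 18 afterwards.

Such murky, peaty water stopping at 11 is suspicious, because the Forel set ends there. Classes 12-21 require the Ule set, and adding it creates apparent browning that range checks miss. For each year, count readings of 12 or more at Secchi depths within roughly 2 m. If there are almost none where full-scale years predict many, exclude that entire period, even with no recorded equipment change. Fit trends only after high classes become consistent. This diagnosis is an inference, so check it at matched transparency, site and season.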